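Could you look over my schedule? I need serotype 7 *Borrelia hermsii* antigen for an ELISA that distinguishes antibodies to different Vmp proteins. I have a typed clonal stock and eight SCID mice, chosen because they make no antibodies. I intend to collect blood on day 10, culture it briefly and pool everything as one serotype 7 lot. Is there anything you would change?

Harvest earlier, because most day-10 cultures will probably be detectable mixtures. The bacteria switch Vmp spontaneously, so variants accumulate beside serotype 7 even without antibodies. Try day 3 if yield permits. The evidence is thin, and undetectable switching on that day is known only from immunocompetent mice, so choose your date by typing serial samples in a SCID pilot. Before pooling, amplify each culture's vmp expression locus and compare its digest and sequencing trace with the inoculum's. Hold back cultures with overlapping peaks or extra bands that survive complete digestion.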